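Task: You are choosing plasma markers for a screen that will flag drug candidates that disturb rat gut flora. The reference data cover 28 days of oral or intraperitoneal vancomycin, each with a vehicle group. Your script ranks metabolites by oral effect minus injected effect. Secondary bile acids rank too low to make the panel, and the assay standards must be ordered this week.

Redo the ranking before ordering. Repeatedly injected vancomycin can also lower secondary bile acids and hippuric acid, despite its renal clearance, so subtraction may cancel the very signals your screen needs. Rank each route against its own vehicle. If the profiles match and several secondary bile acids fall repeatedly, abandon the subtraction and keep them as candidates. Include taurine-conjugated primary bile acids, whose rise indicates gut exposure more selectively than falling hippuric acid does. Gut exposure after injection is only inferred, so confirm it with fecal drug and community measurements.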